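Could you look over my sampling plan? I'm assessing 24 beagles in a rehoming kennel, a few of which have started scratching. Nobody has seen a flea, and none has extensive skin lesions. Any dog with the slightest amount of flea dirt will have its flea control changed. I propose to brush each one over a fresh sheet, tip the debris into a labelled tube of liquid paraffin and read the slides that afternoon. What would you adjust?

Leave the paraffin out of the tubes. You need dry debris for a wet-paper test, because slides alone could overlook approaching half of your detectable dogs. Most would be those carrying only a speck or two, which are exactly the ones you care about.

For each beagle, brush the whole body briskly with your fingertips, pick out hair and scabs, and split what remains evenly.

Put one share on labelled white blotting paper with three drops of water, and set a timer for ten minutes of drying. Then flick the back of the sheet and check for reddish halos of dissolved blood.

The other share goes under a coverslip in paraffin. Lower the condenser and cover every field at ×40 total magnification, seeking dark red, curved or round fragments.

Change flea control if either share shows even one. Where only the paper reacts, look that dog over for scratches, as its own blood could be responsible.

The evidence for paper's advantage is narrow, so keep separate columns for the two results and see whether it holds in your kennel. Expect some disagreement simply from splitting scarce particles.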